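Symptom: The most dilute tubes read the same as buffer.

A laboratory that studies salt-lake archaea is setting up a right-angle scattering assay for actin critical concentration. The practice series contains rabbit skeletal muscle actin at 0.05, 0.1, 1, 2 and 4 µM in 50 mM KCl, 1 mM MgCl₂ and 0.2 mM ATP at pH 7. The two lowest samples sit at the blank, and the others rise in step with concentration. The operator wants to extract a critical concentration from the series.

**Likely cause.** The dilute tubes are at or below the critical concentration (Cc), so they contain little or no polymer. This is the normal shape of the curve.

Blank-level readings can mislead with a haloarchaeal actin in molar KCl, which may pellet with ATP yet scatter undetectably unless a crowder such as PEG is present. These tubes, however, hold muscle actin in 50 mM KCl. It forms long filaments that scatter readily, as the upper samples show. Continue with the standard assay and add no crowder.

**Action.**

1. Begin with fresh monomeric actin, clarified by ultracentrifugation, and check its concentration by absorbance. Filter the buffers, because dust matters most at the dilute end.
2. Fill in the series. Expect a Cc of roughly 0.1 to 0.2 µM, so place at least three samples below 0.1 µM and five or more between 0.3 and 2 µM.
3. Bring all tubes to identical salt, magnesium and ATP concentrations, and prepare a blank without protein.
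4. Let them reach steady state at one temperature. Nucleation is slow near the threshold, so it helps to dilute from preassembled filaments and wait several hours or overnight.
5. Measure at 90° with excitation and emission set to the same wavelength, keeping the cuvette, slits and gain fixed. Transfer gently to avoid bubbles. Measure a few samples again later to make sure they are stable.
6. Remove the blank contribution and fit I = b + m·max(0, C − Cc). Here C is the actin concentration, b is the level of the flat portion and m is the gradient of the rising portion.

**Expected outcome.** The plot should show a short baseline joined to a straight rise. Report the junction as Cc, together with its uncertainty, the buffer and the temperature. If the junction is poorly defined, add replicates on either side of it.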